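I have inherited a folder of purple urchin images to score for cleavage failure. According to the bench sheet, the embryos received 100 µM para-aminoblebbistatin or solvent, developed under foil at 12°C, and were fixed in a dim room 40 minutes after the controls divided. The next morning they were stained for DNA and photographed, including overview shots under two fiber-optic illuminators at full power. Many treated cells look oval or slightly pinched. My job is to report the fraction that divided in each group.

Do those illuminators matter? They would if the embryos had been alive. About 5–7 minutes of intense white light can lift this drug's block without washout, and living embryos then furrow quickly enough to spoil a count. But these stayed under foil and were fixed in dim light the day before they reached the lamps. Fixed cells cannot constrict, so the photographs show their state at fixation. I can score them in the ordinary way.

I will hide the group labels and classify every intact, fertilized embryo as undivided, deeply furrowed or fully divided. For each dish, the fraction divided is the number fully divided over the total scored. I will use the DNA images to note undivided cells with two nuclei, which indicate that mitosis went ahead without cytokinesis.

The oval and slightly pinched cells belong in the undivided class, since blocked embryos normally change shape a little after their siblings cleave. Then I will restore the labels and compare treated with control dishes. The existing images are all I need.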